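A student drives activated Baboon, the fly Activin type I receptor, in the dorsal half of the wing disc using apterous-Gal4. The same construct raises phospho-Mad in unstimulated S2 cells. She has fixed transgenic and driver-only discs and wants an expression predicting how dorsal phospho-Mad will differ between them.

Let B be normal phospho-Mad, generated by Thickveins with its partner Punt. Suppose Baboon removes a fraction f by occupying Punt and directly contributes D. Then signal = B(1 − f) + D, so

change = D − fB.

In unstimulated cells, B is nearly zero, leaving only gain. In discs, B is large, and Baboon's preferred substrate, dSmad2, keeps D small. Predict a fall whenever fB exceeds D.

Punt occupancy is inferred, so test it by co-expressing Punt to shrink f, alongside Punt alone. Recovery is supportive but inconclusive, because D may also grow.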